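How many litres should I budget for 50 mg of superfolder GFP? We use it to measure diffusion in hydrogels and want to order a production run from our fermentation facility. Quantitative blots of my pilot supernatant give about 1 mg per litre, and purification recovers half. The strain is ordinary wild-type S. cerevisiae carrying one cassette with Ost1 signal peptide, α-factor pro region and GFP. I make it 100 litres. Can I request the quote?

A quote for 100 litres would treat an avoidable loss as fixed. Your arithmetic is right, but that leader makes this GFP especially prone to Vps10 sending it to the vacuole. The design speeds ER departure and is a good one in Pichia, yet in your host Ost1 alone should yield more. The pro region is useful mainly when GFP must enter the ER after translation, and Ost1 takes it in cotranslationally.

Before ordering, delete the pro region along with the Kex2 site and spacer, leaving signal peptidase cleavage intact. Grow single-copy pilots of that version, your current one and the whole α-factor leader at production expression levels. Quantify medium and cells by blot, and confirm the product's mass, since leftover leader could alter diffusion.

Then use volume = 50 mg ÷ (new titre × 0.5). A threefold gain would mean about 33 litres, but that gain is only inferred and labs disagree about leaders, so budget from your own measurement. Any other tracer protein needs its own three pilots.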